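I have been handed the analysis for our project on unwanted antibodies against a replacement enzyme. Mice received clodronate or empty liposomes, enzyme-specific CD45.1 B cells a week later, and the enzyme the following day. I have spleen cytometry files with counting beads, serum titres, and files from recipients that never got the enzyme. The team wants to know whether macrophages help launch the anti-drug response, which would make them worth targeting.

What catches my eye is that the macrophages were removed with clodronate. It can also leave the spleen with far fewer B cells, even twelve days after dosing. If the pool fell to a third and donors followed, perfectly primed cells would look threefold reduced per spleen, and I might send the team after the wrong target. Support for this effect is limited and other labs' findings are mixed, so I need to look for it in our files.

I will start by using the beads to plot total lymphocytes and B cells by treatment, reporting any loss as a finding of its own. My B cell gate must take in CD138-positive cells with reduced CD19, or I will discard plasmablasts.

If the pool is smaller, the calculation that matters most is 100 × donor subset events ÷ total B cell events. I will do that within each mouse for plasmablasts, germinal centre cells and memory cells, switching to host B cells if donors make up a substantial share.

But do donors follow the pool? Ours arrived after depletion, so they may have escaped the loss. The mice that got no enzyme will tell me. If their donor frequencies agree across treatments, I keep the normalization. If their donor counts agree despite host loss, normalizing would flatter the treated group, so I use counts. If neither agrees, I divide responding counts by the mean donor count in the corresponding enzyme-free group.

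Next I will express each subset as a percentage of all donor cells, which uniform loss should leave alone. I will test log-transformed normalized values with experiment as a block, and show individual mice beside pool size and composition.

I will call an effect selective only if both the normalized value and the donor share drop. Titres can back up a plasmablast defect, although they too depend on pool size.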